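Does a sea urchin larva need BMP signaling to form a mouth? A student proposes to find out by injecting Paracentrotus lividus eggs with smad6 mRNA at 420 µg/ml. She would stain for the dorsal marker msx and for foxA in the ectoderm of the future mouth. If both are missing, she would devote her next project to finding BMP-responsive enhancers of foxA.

Most people would first take missing msx as proof of a selective BMP block.

1. Why is that insufficient?

Blocking Nodal also removes msx. In P. lividus, smad6 mRNA above roughly 220 µg/ml suppresses Nodal targets, including ectodermal foxA.

2. What should she change?

She should inject below about 180 µg/ml and also stain for chordin, a direct Nodal target, beside uninjected siblings. Reduced chordin calls for less mRNA or a morpholino against the BMP receptor Alk3/6.

3. When should she pursue enhancers?

She should proceed only if foxA disappears from embryos that lose msx but retain normal chordin.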